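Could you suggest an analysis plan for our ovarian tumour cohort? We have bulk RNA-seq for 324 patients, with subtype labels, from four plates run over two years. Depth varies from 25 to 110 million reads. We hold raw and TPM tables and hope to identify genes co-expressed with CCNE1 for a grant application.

Start by testing for library-size dependence, whatever your PCA shows. TPM rescales whole samples, but many genes respond non-proportionally to depth, so strong partners can appear or disappear. Depth may also stand in for processing date.

Correlate each normalized gene with log filtered library size by Spearman. If about 95% sit within ±2/√324 (±0.11), and CCNE1 and its candidates show no trend, keep ordinary scaling. Otherwise, use RUV-III:

1. For each subtype and plate with at least 12 tumours, average log raw counts over the three deepest libraries, then the three shallowest, forming a pair. Make cross-plate sets likewise.
2. Remove each set's mean and collect the leading k right singular vectors as α.
3. Using housekeeping controls, estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹, where Y holds sample-by-gene log counts, Yc its centred control columns, and αc the corresponding columns of α.
4. Rank partners in Y − Wα, with the smallest k that eliminates the dependence and spares subtypes and known co-expression.

Biology tied to depth may be lost, so validate your leading partners on an independent platform.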